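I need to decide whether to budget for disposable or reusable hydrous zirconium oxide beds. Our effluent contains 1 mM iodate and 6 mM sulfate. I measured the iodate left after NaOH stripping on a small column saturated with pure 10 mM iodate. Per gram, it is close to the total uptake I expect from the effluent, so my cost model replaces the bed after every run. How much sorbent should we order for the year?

Your residue came from concentrated, sulfate-free loading, while your effluent is more dilute and contains sulfate. Such feeds usually strip almost completely, possibly because sulfate competes for the irreversible sites. That residue is no fixed allowance per gram, so your model may be discarding reusable beds.

Before ordering, load fresh oxide with effluent, strip with 0.1 M NaOH, and compare release with uptake. Rinse, restore with 0.1 M HCl, and repeat several times. Size the beds from the later cycles, and keep cycling to establish replacement frequency, since long-term lifetime is uncertain.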